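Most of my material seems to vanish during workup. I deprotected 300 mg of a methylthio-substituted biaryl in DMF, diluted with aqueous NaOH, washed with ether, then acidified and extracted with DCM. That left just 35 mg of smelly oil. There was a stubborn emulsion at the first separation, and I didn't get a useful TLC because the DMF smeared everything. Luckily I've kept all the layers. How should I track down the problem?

Look in the ether wash and the emulsion first. Unreacted thioether would go there, as would disulfide, which forms readily from alkaline thiolate in air. A greasy biaryl thiolate can also behave like a soap and collect at the interface.

Acidify the ether and emulsion together with 1 M HCl in the fume hood, add brine, and filter if necessary, keeping any solid. Wash the organic layer three times with 5% aqueous LiCl to remove DMF, then dry, evaporate, weigh and take a proton NMR. Meanwhile, check that the original aqueous layer is really at pH 1 to 2, since insufficient acid leaves thiolate behind. Extract it three times with ethyl acetate and process that separately. Run an NMR of the 35 mg too, as it may be mostly reagent residues.

An SMe singlet near 2.4 ppm means incomplete reaction, so repeat with fresh reagent in dry, degassed DMF. A signal around 3.3 to 3.6 ppm that exchanges with D2O indicates your thiol, and only the extraction failed. If neither is present, suspect disulfide, and treat a little with TCEP in aqueous THF. A new TLC spot supports that, and you can reduce the rest. Test any insoluble solid the same way. If nothing changes, get a mass spectrum, because a leaving group at the 2′ position, even a second SMe, can let an ortho thiolate cyclise to a dibenzothiophene.

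Next time, skip the alkaline wash. Cool under nitrogen, pour into ten volumes of cold, degassed dilute HCl, and filter or extract, washing with LiCl as above. For a readable TLC, first shake a drop of the reaction with dilute acid and ethyl acetate, wash the upper layer with water, and spot that. If oxidation keeps costing you material, quench the cooled reaction with excess acetic anhydride and isolate the more manageable thioacetate.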